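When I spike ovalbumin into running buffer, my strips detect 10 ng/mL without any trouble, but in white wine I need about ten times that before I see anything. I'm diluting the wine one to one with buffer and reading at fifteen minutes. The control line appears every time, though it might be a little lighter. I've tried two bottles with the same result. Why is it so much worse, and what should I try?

Most likely the wine's acidity is overwhelming your buffer, with tannins masking the ovalbumin as the next suspect. If you spike before diluting, dilution also explains twofold of the loss.

1. Check the mixture's pH. If it is below 7, dilute with 200 mM Tris, pH 8.5, containing 0.1% Tween 20, aiming for a final pH of 7.5 to 8.
2. If neutralising isn't enough, add 1% fish gelatin and 0.5% PVP to the diluent to bind tannins. Spiking before and after treatment shows whether some ovalbumin stays trapped.
3. Ethanol probably contributes little at about 6%, which you can confirm in spiked buffer.

Run these side by side at 10 ng/mL final, with unspiked wine controls. If none works, try diluting fivefold, which often gains more signal than it costs.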